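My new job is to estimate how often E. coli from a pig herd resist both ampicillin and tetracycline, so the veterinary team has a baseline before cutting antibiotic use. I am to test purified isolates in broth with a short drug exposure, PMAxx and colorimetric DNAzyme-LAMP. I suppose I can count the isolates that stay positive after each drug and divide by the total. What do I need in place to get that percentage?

I should use PMAxx alone after ampicillin and add Gram-negative enhancer only after tetracycline. One shared mix would be easier, but it would bias my count. With enhancer everywhere, ampicillin-resistant cells would look susceptible and I would lose true double resistance. With none, tetracycline-susceptible cells would look resistant and I would count isolates that resist only ampicillin. Testing more isolates would cure neither bias.

My bench sequence will be as follows.

1. I will include known resistant and susceptible strains, exposed to each drug, in every run. I also need live, heat-killed and no-template controls, but those can look perfect while the calls are wrong, because they involve no antibiotic.
2. I will mix cells at about 10^7 CFU/mL with an equal volume of drug, giving 16 µg/mL ampicillin or 8 µg/mL tetracycline, and hold them at 37°C for 30 minutes.
3. I will add PMAxx to 25 µM, with 1× enhancer in the tetracycline set. The tubes then get 10 minutes in darkness and 10 minutes of illumination on ice.
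4. I will extract DNA, run DNAzyme-LAMP and read absorbance at 655 nm. Signal-to-noise is (sample − blank)/(no-template control − blank).
5. I will call resistance when an exposed sample exceeds the no-template mean plus two standard deviations on that scale. A failed control means an indeterminate result, a repeat and confirmation by broth microdilution.
6. I will divide the number resistant to both drugs by the number with valid calls for both, listing unresolved isolates separately.

Even done this way, about one call in eight can be expected to conflict with earlier microdilution results, including missed resistance, though altered isolates or reference mistakes could explain some of that. I will give the team a presumptive baseline and specify these same two dye treatments for the follow-up survey.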